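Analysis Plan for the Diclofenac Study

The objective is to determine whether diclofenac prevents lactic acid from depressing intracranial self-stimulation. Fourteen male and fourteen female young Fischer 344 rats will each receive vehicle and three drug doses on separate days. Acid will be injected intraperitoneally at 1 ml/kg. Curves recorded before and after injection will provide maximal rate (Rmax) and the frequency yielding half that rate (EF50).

Each sex will receive its own acid concentration, selected in an ascending pilot to produce a comparable, partial Rmax reduction. Planning values are 1.8% for females and 5.4% for males, however similar their baselines. Because supporting data are limited and inconsistent across laboratories, the pilot must confirm or replace these values.

Females will not receive 5.4%, as one exposure may suppress nearly all responding and prevent recovery for two weeks or beyond. Using 1.8% throughout would instead flatter diclofenac in males.

Baseline will comprise five sessions with Rmax and EF50 within 15% of their means. Every retest will require return to that original baseline, since change scores can mask carryover.

The primary outcome will be pre-injection minus post-injection Rmax. The secondary outcome will be post-injection minus pre-injection log EF50. Treatment order will be counterbalanced, with ketoprofen (3 mg/kg subcutaneously, 30 minutes before acid) as the positive control.

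Dose effects will be modeled within each sex and reported with the acid concentration, which is confounded with sex. Matched depression will not be interpreted as equal pain.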